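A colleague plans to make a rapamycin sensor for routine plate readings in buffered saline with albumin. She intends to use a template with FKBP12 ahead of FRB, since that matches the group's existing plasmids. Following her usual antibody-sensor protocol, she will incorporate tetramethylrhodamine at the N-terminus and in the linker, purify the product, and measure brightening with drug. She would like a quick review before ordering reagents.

The layout should change. Double labelling remains reasonable for her antibody sensors, but with FRB and FKBP12 the additional linker dye reduces the ratio of fluorescence with rapamycin to fluorescence without it. Once she has dropped that dye, she should reverse the domains, because a single N-terminal label responds more when FRB follows it. She should also switch to ATTO520, which outperforms tetramethylrhodamine in this sensor. The revised protein will brighten only about 1.5-fold, as most quenching survives binding. I recommend ordering for one N-terminal ATTO520, FRB first and a dye-free linker.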